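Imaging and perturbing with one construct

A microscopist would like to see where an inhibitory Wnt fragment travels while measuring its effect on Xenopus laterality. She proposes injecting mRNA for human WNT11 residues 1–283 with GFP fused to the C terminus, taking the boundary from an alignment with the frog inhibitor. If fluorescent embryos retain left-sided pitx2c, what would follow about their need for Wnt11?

First compare fusions ending at 271 and 283 for inhibition. The reasoning runs as follows.

A pitx2c defect requires both dependence on Wnt11 and sufficient interference. Fluorescence establishes neither.

Interference depends on the endpoint. As mRNA in Xenopus, untagged human 271 outperforms 283, although the equivalent shortening weakens frog Wnt11b. If the fusions behave like untagged human protein, her design could conceal a real requirement.

Terminal sequence also affects human 283 in these embryos, so the fusions need their own test. Inject equal doses beside untagged 271, full-length WNT11 and a delivery control.

Excess signaling disturbs laterality too. Therefore separate left, right, bilateral and absent pitx2c at stages 30–32. Excess mainly gives bilateral staining, while inhibition's commonest defect is absence.

Keep the 283 fusion if it clearly inhibits at least as well. If 271 wins, take it and attempt a titrated full-length rescue.

"How much can I count on 271, and what if it flops?" she asks.

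It is dependable untagged at standard doses, but unproven with GFP attached. If both fusions are weak, blot for protein and try more mRNA. Failing that, answer the laterality question with untagged 271.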